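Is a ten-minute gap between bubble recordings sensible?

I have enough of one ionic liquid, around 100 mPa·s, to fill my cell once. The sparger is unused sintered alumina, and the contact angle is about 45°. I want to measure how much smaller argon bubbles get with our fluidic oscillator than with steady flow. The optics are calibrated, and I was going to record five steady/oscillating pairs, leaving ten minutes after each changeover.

Best answer: Drop the pairs and finish all five steady recordings before any oscillation reaches the sparger, even for tuning. In liquids like yours, oscillation can leave steady bubbles about a third smaller, probably by drawing liquid into the pores. Recovery may take half an hour or require drying, so your later controls would hide part of the improvement. Record the oscillatory block second, at matched outlet flow, and report 1 − (oscillatory mean diameter / initial steady mean diameter) as one run. Support for this is still limited, so check with a final steady block, kept out of the baseline.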